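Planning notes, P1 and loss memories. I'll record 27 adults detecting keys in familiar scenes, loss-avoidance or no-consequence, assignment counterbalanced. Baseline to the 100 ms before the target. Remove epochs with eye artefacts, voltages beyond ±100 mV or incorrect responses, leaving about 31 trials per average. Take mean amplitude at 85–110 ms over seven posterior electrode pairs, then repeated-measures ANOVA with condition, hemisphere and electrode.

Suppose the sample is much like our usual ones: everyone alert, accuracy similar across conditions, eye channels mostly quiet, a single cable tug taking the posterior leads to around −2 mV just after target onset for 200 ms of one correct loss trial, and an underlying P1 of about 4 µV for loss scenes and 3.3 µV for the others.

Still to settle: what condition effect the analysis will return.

From the affected participant's perspective, the trial is ordinary. They are alert, recognise the scene, keep their eyes still and answer correctly. Their cortex produces its usual P1, but the cable moves just after the target appears, so the electrodes are no longer reporting mainly brain activity.

One trial among so many might seem harmless, provided it is rejected or diluted. However, the limit is written as ±100 mV, a thousand times the customary ±100 µV, and −2 mV passes easily. The eye and accuracy criteria also pass it. The baseline precedes the tug and cannot subtract it, while the 200 ms deflection covers the measurement window across the posterior leads.

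Dilution is insufficient too. Dividing −2,000 µV by 31 trials shifts that participant's loss average by about −65 µV. Across 27 people, this lowers the loss mean by about 2.4 µV, over three times the true 0.7 µV advantage. The same participant inflates the standard error of the condition difference to roughly 2.4 µV, so the reversal will not be statistically reliable.

As written, the analysis should return about 1.6 µV for loss scenes against 3.3 µV for the others, a reversed and nonsignificant difference of about −1.7 µV, with F(1,26) roughly 0.5. The threshold should be corrected to ±100 µV and the individual averages inspected. That removes the tug trial and should restore the loss advantage of about 0.7 µV.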